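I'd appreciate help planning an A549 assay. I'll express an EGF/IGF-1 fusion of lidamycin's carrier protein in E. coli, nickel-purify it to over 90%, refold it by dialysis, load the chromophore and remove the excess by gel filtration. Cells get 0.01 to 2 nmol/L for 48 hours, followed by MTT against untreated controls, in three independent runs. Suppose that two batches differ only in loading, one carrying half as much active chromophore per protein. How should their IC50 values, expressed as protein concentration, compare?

Let's begin with what does the killing. Lidamycin's enediyne chromophore cleaves DNA, while the protein protects and carries it. If one batch has half as much active chromophore per protein, we need twice as much protein to supply the same dose. At matched chromophore, then, the other difference between our wells is the extra empty carrier, and we should ask whether it does anything.

Could the refolded bacterial preparation reduce viability by itself? Untreated controls wouldn't subtract that. But our top dose of 2 nmol/L is only roughly 40 to 60 ng/mL for a fusion of this size, with impurities at a few ng/mL. To distort the ratio, this material would have to rival an exceptionally potent enediyne. The apoprotein is far less toxic than that, and A549 cells are not readily killed by traces of endotoxin, so this is unlikely to matter.

Could empty carrier compete for receptors or stimulate growth through its ligands? Competition becomes substantial as receptors approach saturation, and their affinities for these ligands are roughly nanomolar. We would expect a well-loaded lidamycin fusion to reach its IC50 below that, where doubling the protein nearly doubles the amount bound. Any growth stimulation should be modest in serum, and only its change over a twofold dose difference would affect our comparison. An unloaded fusion run over the same range would check for both stimulation and toxicity.

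So we expect the half-loaded batch to have about twice the IC50 in protein units, with the two curves roughly overlapping when plotted against active chromophore. For illustration, 0.1 nmol/L would become about 0.2 nmol/L. We should use twofold dilutions around the midpoint, extend the range downward if 0.01 nmol/L already kills half the cells, and keep both batches cold and dark so that their loading ratio holds.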